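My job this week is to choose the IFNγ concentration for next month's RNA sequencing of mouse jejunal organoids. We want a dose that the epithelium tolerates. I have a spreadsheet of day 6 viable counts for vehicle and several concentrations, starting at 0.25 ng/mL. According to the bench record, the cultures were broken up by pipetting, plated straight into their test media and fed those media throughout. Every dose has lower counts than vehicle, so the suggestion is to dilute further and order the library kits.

I cannot choose a dose from this spreadsheet. Its counts include whatever IFNγ did to newly wounded fragments, and even 0.25 ng/mL can stop some of those from establishing. Given 90 minutes later, that concentration does not cause the same loss. By diluting further, I might discard a usable dose and pay to sequence cells that barely respond. Normalizing to vehicle will not repair the numbers, because those wells never experienced the combination of wounding and cytokine.

I therefore need a new titration. I will plate one fragment pool in ordinary growth medium, leave it for 24 hours, count the organoids and only then add each dose. I will refeed after two days and withdraw IFNγ after four, then score number and area on day 6. Immediately treated wells at 0.25 ng/mL, with their own vehicle, will show how much timing matters in our line.

I will choose among doses that preserve counts after recovery, remembering that higher ones may still be toxic. The sequencing cultures will get the same rest and at most four days of exposure, since five can reduce Lgr5-positive stem cells.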